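How would you know that a cell had finished changing its identity? Two drugs can start duct-like mouse pancreatic organoids back toward making digestive enzymes. Leave the drugs in, and duct markers fall encouragingly, yet the late rise in enzyme gene expression is blunted. Nobody knows why.

A marker shared by incomplete and complete responses cannot tell you which you have.

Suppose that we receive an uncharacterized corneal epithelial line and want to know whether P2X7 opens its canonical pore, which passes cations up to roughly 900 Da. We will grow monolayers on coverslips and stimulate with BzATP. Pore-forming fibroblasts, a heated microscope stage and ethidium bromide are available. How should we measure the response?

Ask first whether an incomplete response could pass our test. Ethidium, only 394 Da as the salt, can enter cells with restricted permeability. It is our falling duct marker, and passage of a bigger molecule is our enzyme expression. Rely on the former and we risk announcing a pore that isn't there.

Indeed, corneal monolayers can rival fibroblasts in the fraction taking up ethidium while excluding TO-PRO-3, whose salt is 671 Da. So use both dyes, in parallel wells of each cell type, with vehicle, agonist, and agonist plus a selective antagonist. Take frames every few seconds for at least 20 minutes at 37°C. Call cells positive above the vehicle mean plus three standard deviations, and compare times to first uptake, since an endpoint conceals a lag. Conclude that the pore forms only when both dyes enter and the antagonist inhibits their entry.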